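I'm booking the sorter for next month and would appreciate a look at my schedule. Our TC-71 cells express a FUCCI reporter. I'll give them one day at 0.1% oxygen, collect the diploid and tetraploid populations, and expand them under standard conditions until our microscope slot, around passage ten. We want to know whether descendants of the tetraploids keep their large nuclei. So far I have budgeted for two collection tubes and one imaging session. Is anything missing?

The main omission is a flask that never enters the chamber. Sorting does not erase exposure: your diploids may start with normal nuclei and grow to resemble the tetraploids by passage ten. With only that final pair, you could conclude that the tetraploids shrank when the diploids actually enlarged.

Split the starting culture and collect diploid G1 and tetraploid G1 cells from both exposed and unexposed halves, using FUCCI to exclude G2/M. Check the purity of all four tubes.

Fix samples of each fraction and the parental line just after sorting, at passages three and six, and at passage ten. Confirm ploidy by DNA cytometry, including at the final passage.

At each time, calculate log2(area / median area of unexposed diploids at that passage). Report median ratios and the percentage above that reference's 95th percentile. The unexposed diploids should stay steady, which their raw areas will let you verify.

This drift has support from only one line, so budget for independent sorts. They also help distinguish delayed conversion from outgrowth of stray tetraploids.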